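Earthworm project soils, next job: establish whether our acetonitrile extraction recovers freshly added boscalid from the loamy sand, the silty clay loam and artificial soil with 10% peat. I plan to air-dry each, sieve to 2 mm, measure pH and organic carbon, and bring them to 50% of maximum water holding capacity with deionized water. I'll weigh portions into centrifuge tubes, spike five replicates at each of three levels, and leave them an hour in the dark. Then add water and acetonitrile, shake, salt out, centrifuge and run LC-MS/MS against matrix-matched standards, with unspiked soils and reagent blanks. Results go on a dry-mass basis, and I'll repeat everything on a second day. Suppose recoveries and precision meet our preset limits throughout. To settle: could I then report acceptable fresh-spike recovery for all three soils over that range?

If these recoveries passed and the report were still wrong, something would have to make the extraction look better than it is. We can trace the boscalid from the pipette to the detector and look for that opportunity.

The obvious candidate is the short contact time. After an hour, boscalid has had little chance to diffuse into organic matter, so it may extract more easily than residue that has spent weeks in an earthworm test, especially in the peat soil. None of the blanks would reveal that. But your claim is explicitly about freshly added compound, so aging falls outside it. Boscalid is also persistent and barely volatile, making losses during that dark hour unlikely.

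Could signal enhancement disguise incomplete extraction? Peat and clay loam will give different coextractives, but standards matched to each soil account for their effects on ionization. Since those standards are made in blank extract, extraction losses remain visible. Background boscalid in a field soil could also inflate recovery, but the unspiked portions would expose it, and the reagent blanks cover laboratory contamination.

Next we check the bookkeeping. The soils hold different amounts of water at half their capacity, which could affect both sample mass and solvent partitioning. Reporting on dry mass handles the first, while adding water and salting out limits the second, and any resulting bias is part of what the experiment measures. Uneven mixing of the spike matters little, because each portion is spiked in its own tube and extracted whole. Air-drying may alter sorption, but the soils are rewetted and their preparation is defined.

I would go ahead as planned. If each soil meets the preset limits at all three levels on both days, I am confident you can report acceptable fresh-spike recovery over the tested range for these soils as prepared. The risk of that statement misleading anyone is low, since it makes no promise about aged residues or earthworm tissue.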